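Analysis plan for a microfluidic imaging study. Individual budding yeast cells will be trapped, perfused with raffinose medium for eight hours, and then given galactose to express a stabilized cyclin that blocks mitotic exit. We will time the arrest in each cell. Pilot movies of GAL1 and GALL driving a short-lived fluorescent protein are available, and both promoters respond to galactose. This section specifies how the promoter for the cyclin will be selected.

Selection will rest on basal expression under raffinose perfusion. Dimmer induction does not imply better silence: GALL is about 50-fold weaker than GAL1 but leaks more in raffinose, probably because its broken Gal4 site pair weakens Gal80 repression. Since short-lived reporters hide this, we will image verified single-copy strains carrying a stable reporter at steady state. We will subtract reporter-free cells imaged under identical conditions and divide by background-corrected, fully induced GAL1. The lowest-leak promoter with adequate induction, expected to be GAL1, will be used after checking for arrests before galactose arrives.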